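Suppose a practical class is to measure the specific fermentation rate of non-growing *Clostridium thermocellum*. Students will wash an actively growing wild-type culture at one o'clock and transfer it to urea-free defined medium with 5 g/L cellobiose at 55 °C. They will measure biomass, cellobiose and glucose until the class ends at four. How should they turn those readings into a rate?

Withholding nitrogen holds biomass X roughly constant. Each cellobiose contains two glucose units, so consuming C moles while releasing G moles of glucose means that C − G/2 moles were fermented. Over time t, the specific rate is therefore q = (C − G/2)/(Xt).

This understates capacity when t extends beyond about a day, because nitrogen-starved cells then stall with roughly half the sugar left. The numerator stops rising while the denominator keeps growing. Here, starvation lasts only three hours, so every reading precedes the stall. Omit urea as planned and calculate q directly.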